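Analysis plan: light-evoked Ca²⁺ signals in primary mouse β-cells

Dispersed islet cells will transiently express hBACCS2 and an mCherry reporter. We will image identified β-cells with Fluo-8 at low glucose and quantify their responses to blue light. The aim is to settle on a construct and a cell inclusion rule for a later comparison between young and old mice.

Rationale. We will not assume that the brightest cells respond best. In the β-cell line HIT-T15, transient hBACCS2 gives smaller responses at higher expression, where usable Orai is limiting. Co-expressed ORAI1 allows many of those cells to respond across the expression range. Whether primary β-cells behave likewise is unsettled, and good performance in HEK293T cannot decide it, because those cells gain nothing from extra channel.

Acquisition. The first recordings will use the actuator alone and sample the full range of reporter intensities. As starting conditions, cells will receive 2.5 μM Fluo-8/AM in the dark 24–36 h after transfection. Stimulation and imaging will use 488 nm at 0.2 Hz in room-temperature Ringer's solution containing 2 mM CaCl₂.

Outcome. For each cell, ΔF/F will be the background-corrected fluorescence change at 100 s divided by the initial fluorescence.

Exclusions. Cells with elevated resting Ca²⁺ or signals outside the dye's range will be removed, and both counts reported. Nonresponders will remain, because removing them could hide failure at high expression.

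Primary analysis. We will plot each cell's ΔF/F against its mCherry intensity, separately for each islet preparation. This comes before any brightness threshold or pooled mean, either of which could conceal a decline.

Construct comparison. A fall in response with brightness will trigger a comparison with hBACCS2-IRES-ORAI1-IRES-mCherry, which carries the channel matched to the human actuator on one transcript. If channel supply is limiting, we expect bright cells to respond more strongly with this construct, and we will adopt it on that result. Good actuator-only responses without a decline will mean keeping the original construct.

Inclusion rule. For the chosen construct, we will identify the expression range with the most consistent measured responses within the dye's range, and apply that same window to both age groups.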